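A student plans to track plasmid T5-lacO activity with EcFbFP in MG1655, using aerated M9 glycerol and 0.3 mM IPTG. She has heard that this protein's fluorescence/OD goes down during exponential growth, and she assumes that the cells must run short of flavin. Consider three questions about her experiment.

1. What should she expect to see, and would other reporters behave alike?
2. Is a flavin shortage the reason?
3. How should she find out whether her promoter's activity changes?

1. Her ratio will fall steadily, as it would with PpFbFP. YFP and iLOV stay nearly unchanged, so the fall does not demonstrate promoter shutdown.
2. Possibly, but the cause is unsettled. Degradation could contribute, or reporter synthesis could slow while growth dilutes the signal.
3. Whatever the cause, she should switch to iLOV. She should grow replicates beside an otherwise identical YFP strain on one well-aerated plate, subtract nonexpressing cells' fluorescence/OD in each channel, and compare exponential trends. Agreement means accepting the trend, and disagreement means measuring mRNA.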